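Noggin and IGF-1 are among the many supplements in medium for adult mouse pituitary organoids. Newborn cells grow far better when a group of these is left out, possibly because they make several themselves. Comparing ages only in the adult recipe conceals the newborns' superiority.

The yeast *Candida albicans* injures human cells by growing filaments. In serum-free DMEM, picked to suit the host cells, the reference strain still does so, but most vaginal isolates scarcely filament and seem benign. Both assays confuse ability with fit to the medium.

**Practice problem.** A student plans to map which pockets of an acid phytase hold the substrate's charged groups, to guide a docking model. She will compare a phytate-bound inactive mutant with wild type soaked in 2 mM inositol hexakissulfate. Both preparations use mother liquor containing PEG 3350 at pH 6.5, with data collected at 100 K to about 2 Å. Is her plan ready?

**Match the parts.** Unlike candidates again face a single inherited condition, which will penalise the one whose needs it meets least.

| Role | Organoids | Yeast | Crystals |
|---|---|---|---|
| Inherited condition | Adult medium | DMEM | Growth pH |
| Reassuring performer | Adult cells | Reference strain | Phytate |
| Underrated candidate | Newborn cells | Clinical isolates | Sulfated analogue |

**Predict.** The analogue will probably be missing from her map, and she might conclude that the wild-type pockets cannot hold it.

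**Learn the specific fact.** The table cannot tell you that this analogue loses about a hundredfold in potency from pH 3.0 to 5.5. Protonation of nearby carboxylates may explain it.

**Revise the plan.** She should measure inhibition from the growth pH down to 3.0, then transfer finished crystals to the most inhibitory pH they withstand. Unlike the cultures, they need only minutes in the new conditions. She can start with 10–25 minutes in 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM analogue, near its solubility limit. Buffer, pH and analogue concentration must stay the same through cryoprotection.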